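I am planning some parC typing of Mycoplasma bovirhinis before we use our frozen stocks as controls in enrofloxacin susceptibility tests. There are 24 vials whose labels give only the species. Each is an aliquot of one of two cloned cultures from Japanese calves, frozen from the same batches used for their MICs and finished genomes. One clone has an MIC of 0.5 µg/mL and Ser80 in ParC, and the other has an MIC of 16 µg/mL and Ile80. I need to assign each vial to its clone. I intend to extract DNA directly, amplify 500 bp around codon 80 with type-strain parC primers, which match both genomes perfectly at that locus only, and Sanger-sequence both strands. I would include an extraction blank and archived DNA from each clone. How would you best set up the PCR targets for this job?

With only two possible clones, both fully sequenced, one reliable difference is enough to identify a vial. Codon 80 supplies a difference, so the issue is whether anything could make you misread it. Fluoroquinolone resistance can also involve gyrA and other genes, which would matter if you were predicting the MIC of an unknown isolate. Here the MICs have already been measured, and the codon would serve as a label even if it contributed nothing to resistance.

Primers designed from a type strain can fail on divergent field isolates or amplify a second, related sequence. Your finished genomes answer both concerns, because the primers match each clone perfectly and at just one locus. Could the stocks have changed since those genomes were obtained? They are aliquots of the same batches, and you are extracting directly, so there is no intervening growth in which a variant could take over. A rare mutant cell would not alter the Sanger call.

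Medium components might inhibit the PCR, but that would give you a weak or absent product to repeat, without turning serine into isoleucine. Sequence quality is poor immediately after a primer, but a codon well inside a 500 bp product should be clear on both strands. Contamination could produce a wrong call, and your extraction blank checks for a shared source of it, while the archived DNAs show what each correct trace looks like. Substantial mixing of the two templates would appear as a double peak. Sanger sequencing can miss a small minority, but nothing in the history of these cloned stocks suggests a mixture, and a second locus would have much the same detection limit.

Adding gyrA or a species marker would therefore double the sequencing to answer something you already know. I would use the single parC amplicon with the controls you describe, and I would be very confident in clean, concordant reads. Assign Ser80 vials to the 0.5 µg/mL clone and Ile80 vials to the 16 µg/mL clone.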